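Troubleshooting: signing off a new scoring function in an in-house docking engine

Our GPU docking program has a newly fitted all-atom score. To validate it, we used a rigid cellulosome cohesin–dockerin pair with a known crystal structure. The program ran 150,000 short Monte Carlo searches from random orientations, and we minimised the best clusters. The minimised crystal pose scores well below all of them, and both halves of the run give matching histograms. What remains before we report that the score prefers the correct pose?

Only the crystal pose was placed inside its funnel. Short searches stay near their starts, and refinement captures poses from only about 3–4 Å interface RMSD, so deeper false funnels may remain unvisited. Neither polishing clusters nor matching halves can exclude them.

Generate competitors by low-resolution, rigid-body replica exchange with unbiased moves. Pick three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the partners from drifting apart. Run four independent simulations of five million steps, swapping and saving every 1,000. Cap any contact reward in two.

Drop the hottest level and clearly unfavourable poses, then refine everything else, because coarse ranking is unreliable. Refine the crystal arrangement 1,000 times with the same monomers and protocol, and plot interface energy against interface RMSD.

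Pass provisionally only if replicas repeatedly bind and unbind, independent runs populate the same regions, and the native basin stays clearly lowest. A clearly deeper false basin means failure, and anything else is inconclusive. These settings come from Rosetta, so tune them in a pilot on your engine.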